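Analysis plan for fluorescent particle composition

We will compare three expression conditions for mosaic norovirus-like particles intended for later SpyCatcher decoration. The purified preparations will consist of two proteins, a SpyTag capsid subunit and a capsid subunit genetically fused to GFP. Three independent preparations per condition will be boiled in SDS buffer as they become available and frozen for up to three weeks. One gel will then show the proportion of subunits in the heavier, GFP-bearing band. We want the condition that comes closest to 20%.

The samples will be stored and run together as proposed. Holding denatured samples is a problem when they contain both SpyCatcher and SpyTag-bearing particles: informal bench experience shows that the apparent coupling rises with prolonged storage. That requires both partners in the tube. These preparations contain no SpyCatcher, and the heavier protein is made as a single chain during translation, so no Spy reaction can add to its band.

The analysis will proceed as follows.

1. Measure the total protein in each preparation and adjust all nine to the same concentration.
2. Add reducing SDS sample buffer, heat at 95 °C for five minutes, label each tube with its condition and preparation number, and freeze it.
3. When the set is complete, thaw and mix the samples. Load equal amounts on one gel beside a molecular mass ladder.
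4. Run the gel until the two subunits are well separated. Stain with Coomassie, destain, and record an unsaturated image.
5. Integrate both bands in every lane and subtract the local background.
6. Divide each intensity by the molecular mass of its protein, since the heavier chain binds more stain per molecule. Call the resulting values G for the GFP fusion and T for the tagged subunit.
7. Calculate the approximate percentage of GFP-bearing subunits as 100 × G/(G + T).
8. Report the three individual values for each condition, together with their mean and standard deviation. The independent preparation is the unit of replication.

We will take these percentages as the composition of the purified material and carry forward the expression condition whose mean lies closest to 20%.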